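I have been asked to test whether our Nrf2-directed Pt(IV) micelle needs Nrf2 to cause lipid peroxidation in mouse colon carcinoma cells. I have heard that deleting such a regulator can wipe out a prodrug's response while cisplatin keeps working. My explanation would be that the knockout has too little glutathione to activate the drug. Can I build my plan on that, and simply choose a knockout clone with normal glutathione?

I can't. The effect is known in liver cancer cells, which gives me reason to check mine. Slower activation is likely but unproven, and normal glutathione wouldn't exclude it, since protein cysteines can do the reducing. A lost response would still leave the mechanism open.

Labs disagree on glutathione dependence and knockout responses to cisplatin, so I'll run vehicle, micelle and free cisplatin together in both genotypes. Whichever clone I choose, I'll follow total cellular platinum over time, plus intact prodrug and freed ligand by liquid chromatography–mass spectrometry. I'll judge Nrf2 only at comparable active-drug exposure.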